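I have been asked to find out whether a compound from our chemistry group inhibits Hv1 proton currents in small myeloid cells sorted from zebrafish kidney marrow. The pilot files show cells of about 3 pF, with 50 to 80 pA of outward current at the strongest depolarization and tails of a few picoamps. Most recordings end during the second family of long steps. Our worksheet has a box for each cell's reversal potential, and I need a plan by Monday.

I should not let that box decide which cells count. With tails this small, residual leak drags apparent reversal toward zero, so real proton currents would fail.

I'll use strongly buffered, impermeant-ion solutions, pH 6.2 inside and 7.4 outside. Holding at −80 mV, I'll ramp from −60 to +150 mV over two seconds, every 15 seconds, which keeps strong depolarization brief. Each sweep gets its own fit, I = aV + b, between −60 and −30 mV. I'll subtract that line throughout and average three stable readings near +145 mV. These voltages come from mouse cells, so I must check that my fitted segment is straight and below threshold.

A cell counts if leak and baseline are stable, current clearly exceeds subtraction error, and bath acidification reversibly shrinks it and raises threshold roughly 40 mV per unit. Then I'll measure plateau I(drug)/I(baseline) at pH 7.4 against time-matched vehicle. The reference blocker, 200 µM ClGBI, goes last because it washes out slowly.

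Slowed gating can resemble block on ramps, so I'll add steps wherever cells allow.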